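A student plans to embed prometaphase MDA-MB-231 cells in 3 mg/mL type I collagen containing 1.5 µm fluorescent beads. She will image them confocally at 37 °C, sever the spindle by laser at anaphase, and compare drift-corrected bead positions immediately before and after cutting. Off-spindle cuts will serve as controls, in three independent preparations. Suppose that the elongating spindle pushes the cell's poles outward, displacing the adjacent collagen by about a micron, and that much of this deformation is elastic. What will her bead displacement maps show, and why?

The maps depend on the beads following the collagen, so I first considered whether they could slip through it. Pores in a 3 mg/mL gel are roughly one to a few microns across, so some 1.5 µm beads may rattle in their cages. However, beads present during gelation are mostly trapped by fibres or stuck to them. To erase a recoil approaching a micron, most would have to be loose, and diffusion could not produce coordinated movement towards both poles. A short recording before the cut will identify the few wanderers to exclude.

The laser could also heat the sample or damage the cortex, moving beads regardless of the spindle. That would matter if the effect approached the size of the recoil, but a focused cut should be much more local, and her off-spindle cuts test this directly. Collagen's viscous and plastic behaviour will reduce recovery somewhat, though we are given that much of the deformation is elastic.

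Her maps should therefore show beads beyond both poles moving inward, towards the cell, along the spindle axis. Severing the spindle removes the strut holding the poles out, allowing the compressed collagen to spring back. As a rough estimate, the nearest beads will move several tenths of a micron, generally less than the original displacement because some deformation persists and the cell still bears some load. Movement will fade with distance and be small at the equator, perhaps slightly outward if the cell rounds up. Off-spindle cuts should show little comparable recoil.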